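Lysozyme, a wall-digesting enzyme, can burst bacteria yet leave a purified complex swamped by wall-binding proteins. Inaccessible scraps of wall probably survive and hold those contaminants together. Digesting after detergent has opened the cells helps. In general, an active reagent can fail because its target is covered.

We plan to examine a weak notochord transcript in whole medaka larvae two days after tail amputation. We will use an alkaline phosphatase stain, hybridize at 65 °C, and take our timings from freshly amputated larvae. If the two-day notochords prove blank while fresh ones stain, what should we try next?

**Match the parts**

| Purification | Hybridization |
|---|---|
| Lysozyme | Probe and antibody |
| Sheltered wall | Notochord RNA |
| Intact envelope | Notochord sheath and healed skin |
| Contaminants persist | Expression seems absent |

**Predict.** Healing may keep reagents out and imitate gene silencing, although this needs testing in medaka.

**Act.** Dissolving the specimen would destroy the pattern, so recalibrate more gently, using healed larvae. Xenopus notochords that stain when newly cut can be falsely blank a day later. The remedy there is 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Try this with sense controls, reducing digestion if tissue frays. Also cut open some two-day notochords after fixation. Specific staining in those alone would point to poor access.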